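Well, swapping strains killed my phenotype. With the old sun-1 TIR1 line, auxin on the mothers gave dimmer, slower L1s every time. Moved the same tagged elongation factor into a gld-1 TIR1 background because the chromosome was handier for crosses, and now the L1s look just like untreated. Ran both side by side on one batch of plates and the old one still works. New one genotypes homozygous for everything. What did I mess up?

Probably nothing. The two drivers aren't interchangeable, and your side-by-side test clears the plates. In order, I'd suspect:

1. The gld-1 driver doesn't suit this target. It can leave hatchling levels unchanged where sun-1 lowers them, so more auxin is unlikely to help. The gld-1 regulatory sequences favor the distal and pachytene germline, with expression falling as oocytes form, whereas sun-1 TIR1 persists into oocytes and early embryos. An abundant elongation factor could recover in that gap, though the reason isn't settled and weaker expression could also explain it.
2. The transgene was silenced during the crosses, which PCR won't reveal. Recross from a stock with visible expression and keep several independent lines.
3. The new line carries a different TIR1 variant. Check the strain record, since F74G needs 5-Ph-IAA.

To tell them apart, image mothers of both strains after a day with and without auxin, following the target from the distal gonad to the embryos. Distal loss with bright oocytes or embryos points to the driver. No loss anywhere suggests weak expression, silencing or the wrong ligand, so check TIR1's fluorescent tag, if it has one, against the parental stock.

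Unless it's a simple fix, I'd go back to sun-1 and put up with the crosses. If linkage makes that impractical, try a sun-1 or mex-5 TIR1 insertion on another chromosome, and confirm that it gives dim L1s right at hatching before building on it.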